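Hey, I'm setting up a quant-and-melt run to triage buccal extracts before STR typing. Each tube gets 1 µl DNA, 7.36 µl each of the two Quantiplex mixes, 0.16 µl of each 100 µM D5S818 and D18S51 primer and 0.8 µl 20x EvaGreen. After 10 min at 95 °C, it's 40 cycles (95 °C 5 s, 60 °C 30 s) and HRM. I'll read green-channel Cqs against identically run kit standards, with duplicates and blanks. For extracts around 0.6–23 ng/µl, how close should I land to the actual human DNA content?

Let's start with what the kit relies on. It expects reasonably intact human DNA, possibly mixed with microbial DNA, and assumes that standards and unknowns generate signal in the same way. Our tube holds about 17.2 µl, with each added primer near 0.93 µM and EvaGreen just under 1x. The green channel now sees the kit's reporter plus dye bound to any double-stranded product.

Could that bias us? It may well shift the Cqs, as may the altered cycling, but our standards get the same changes. The kit's human target and both STRs all scale with human input, so their combined signal still calibrates. The internal control product adds a similar contribution to each tube, which matters mostly at very low input. For a twofold error, we would need samples to behave about a full cycle differently from equivalent standards, and differences in STR allele length are unlikely to do that.

We have also given up some specificity, and buccal extracts contain bacteria. Their unamplified DNA mainly adds a baseline that gets subtracted, and human-specific primers should amplify little of it. Primer dimers could contribute, but even 0.6 ng is roughly 180 haploid genomes, with many more copies of the kit's multicopy target. Real product should therefore appear well before dimers. If our blanks come up five or more cycles after the weakest sample, that background amounts to only a few percent. Properly extracted buccal DNA is also usually intact and clean enough to amplify like the standards.

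So we should land close, as a rough estimate within 20–30% for most extracts, with occasional larger misses from pipetting 1 µl. That is good enough for STR triage. We should use only the standard curve from this modified mix, confirm that it is linear, and dilute any extract above the top standard, which may include those near 23 ng/µl.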